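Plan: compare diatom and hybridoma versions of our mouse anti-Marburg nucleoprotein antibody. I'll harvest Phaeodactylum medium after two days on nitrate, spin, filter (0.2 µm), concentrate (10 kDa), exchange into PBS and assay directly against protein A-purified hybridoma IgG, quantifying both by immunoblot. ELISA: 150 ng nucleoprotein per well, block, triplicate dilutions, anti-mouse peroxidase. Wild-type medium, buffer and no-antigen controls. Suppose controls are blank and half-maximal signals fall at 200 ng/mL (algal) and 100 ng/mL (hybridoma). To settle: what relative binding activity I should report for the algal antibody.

The 10 kDa membrane retains secreted diatom proteins and polysaccharides along with the antibody, so these could interfere with binding. Blank wild-type medium shows that they produce no signal, but does not exclude inhibition. To explain the result, however, they would have to halve effective binding after dilution, on a blocked plate, in competition with a specific antibody at roughly 1 nM. Phaeodactylum secretes relatively little protein, none of it expected to recognise mouse IgG or nucleoprotein, and exchange into PBS removes the sea salts and nitrate. Substantial inhibition is therefore unlikely. Spiking hybridoma IgG into equally concentrated wild-type medium would check it if the curves differed in shape.

Filtration and concentration can lose antibody on surfaces, but quantifying the final preparation accounts for that loss. The immunoblot could also count unassembled or damaged chains that bind poorly. This would lower activity per unit of detected antibody, which is a real property of the preparation, although it would not demonstrate weaker binding by intact molecules.

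The peroxidase conjugate must also recognise both products comparably. Their glycans will differ, but ordinary polyclonal anti-mouse reagents mainly recognise protein epitopes that the two versions share, so a twofold detection bias is unlikely.

With similar slopes and plateaus, the relative binding activity is 100 divided by 200. The algal antibody should be reported as having about 50% of the hybridoma antibody's ELISA binding activity per immunoblot-estimated mass. This is an approximate potency ratio and should not be presented as a twofold difference in intrinsic affinity.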